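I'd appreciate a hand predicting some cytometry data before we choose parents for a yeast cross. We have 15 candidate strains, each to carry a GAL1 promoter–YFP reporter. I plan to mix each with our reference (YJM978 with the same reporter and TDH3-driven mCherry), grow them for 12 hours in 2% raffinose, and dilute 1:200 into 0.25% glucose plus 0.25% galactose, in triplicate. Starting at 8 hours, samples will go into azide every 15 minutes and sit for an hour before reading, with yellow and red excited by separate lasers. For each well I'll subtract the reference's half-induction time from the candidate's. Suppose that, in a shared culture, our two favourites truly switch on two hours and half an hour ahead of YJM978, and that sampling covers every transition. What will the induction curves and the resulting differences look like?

I'll start with what happens in a well. Both strains share the same sugars, and as glucose falls, each turns on GAL1 at its own threshold. Wells may use up glucose at different rates, but the reference experiences the same decline as its partner, which makes the within-well subtraction appropriate.

I wonder first about mCherry, since only the reference makes it. Its growth cost is probably a few percent at most, and slightly slower growth changes glucose depletion for both strains together. To erase even the smaller lead, it would have to delay the reference's own induction by half an hour, which seems unlikely. A consistent delay would also leave the gap between candidates intact, and the stated leads already apply to the shared culture. With separate lasers, red spillover into YFP should be tiny beside GAL1 induction.

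Then I consider the hour in azide. YFP that has already been made can keep maturing, so samples may look slightly more induced than they did at collection. However, azide sharply curtails new synthesis, and both strains carry the same fluorophore and wait in the same tube. That could move both curves a little earlier, but any difference between their shifts should be small against 30 minutes.

I therefore expect roughly sigmoidal curves of fraction induced against time, possibly with mixed off and on populations during the transition, and with each favourite rising before its own reference. Candidate minus reference should come out near −120 minutes for the first and −30 minutes for the second, or about eight and two sampling intervals. The smaller lead will be proportionally less precise but should be resolvable by interpolation, and the first favourite's lead will be about 90 minutes greater. I'd use those differences to choose the parents as planned.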